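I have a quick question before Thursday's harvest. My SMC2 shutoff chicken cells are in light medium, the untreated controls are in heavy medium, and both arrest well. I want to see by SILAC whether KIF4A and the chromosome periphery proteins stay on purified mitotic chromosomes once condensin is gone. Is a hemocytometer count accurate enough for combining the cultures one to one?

Even perfect counts would mislead you, because condensin-depleted chromosomes appear fragile and about half may be lost relative to controls. Histone normalization alone may not undo that.

Purify the two populations separately under identical conditions. Measure DNA with PicoGreen before adding SDS, and combine equal DNA masses, taking from each a volume equal to the target mass divided by its concentration. Check that core histones are near 1:1, and only then report log2(R_protein/R_H4), with R as light/heavy. The fragility is inferred, so compare your own DNA yields per mitotic cell.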